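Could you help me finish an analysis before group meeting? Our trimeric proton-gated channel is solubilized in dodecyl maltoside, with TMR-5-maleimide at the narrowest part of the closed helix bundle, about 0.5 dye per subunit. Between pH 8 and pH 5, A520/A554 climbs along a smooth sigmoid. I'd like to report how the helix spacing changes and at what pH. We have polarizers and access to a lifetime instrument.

A quick report would say that acid pulls the helices together, and it could have the motion backward. A rigid bundle can keep short-tethered dyes from stacking, while a looser, wider one lets them form the pairs absorbing at 520 nm. That explanation is unproven, so measure spacing independently.

1. Make a second batch at 0.05–0.1 dye per subunit, where labeled trimers mostly carry one dye.
2. Titrate both batches and calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. The letters give vertical or horizontal excitation, then emission. The sparse batch should stay nearly flat.
3. Verify that mean lifetime is unchanged by labeling or pH, since a shorter lifetime inflates r.
4. Examine how far your original batch falls below the sparse one. This gap reflects homo-FRET between neighboring dyes, and a narrowing gap means separation.
5. Fit anisotropy and absorbance with separate sigmoids, as their midpoints can differ.

Present the anisotropy midpoint beside your functional data, without converting to distances. Show absorbance as a state marker, calibrated against known conformations.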